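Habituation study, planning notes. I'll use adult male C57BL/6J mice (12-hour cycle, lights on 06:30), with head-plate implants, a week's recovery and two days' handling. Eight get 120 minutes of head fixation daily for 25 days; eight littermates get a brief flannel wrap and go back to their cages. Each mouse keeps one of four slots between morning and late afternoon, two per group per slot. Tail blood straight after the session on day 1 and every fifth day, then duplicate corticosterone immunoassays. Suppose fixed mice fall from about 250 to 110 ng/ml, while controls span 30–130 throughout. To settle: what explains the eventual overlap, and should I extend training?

If I follow a mouse through its day, its corticosterone is moving before I touch it. In the morning it is near its trough, and by late afternoon it is approaching its peak around lights-off at 18:30. That rhythm can run from a few tens to over 100 ng/ml, roughly my whole control range. A control bled within two or three minutes of pickup mostly reports this baseline. So a fixed morning mouse at 100 could be at three times its proper control level and still read below an afternoon control at 130. Balanced slots protect the difference between means, but pooled ranges will still overlap.

Once clamped, the mouse mounts a response that probably peaks within roughly 20 to 40 minutes. On day 1 it may stay high throughout. By day 25, feedback and clearance could bring it well down before I bleed at minute 120. My sample therefore can't distinguish a smaller response from one that ends sooner. The mouse is also two hours further into its day than a control wrapped and bled at the start of the slot, so I need to match bleeding times.

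Could the bleed itself raise controls to 130? It could if they wait ten minutes after being disturbed, but prompt sampling largely outruns the adrenal response. High values confined to late slots would point to the clock.

My likeliest reading is real but partial habituation, with the overlap largely produced by pooling times of day. Each mouse keeps its slot, so the rhythm can't explain the fall from 250 to 110. I'll compare groups within slots, expecting a remaining excess that is clearest in the morning, and add a 30-minute sample on separate early and late training days. I'll keep 25 days for now and extend only if the slot-matched gap is still shrinking over days 15 to 25. If it has plateaued, more training is unlikely to remove it.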